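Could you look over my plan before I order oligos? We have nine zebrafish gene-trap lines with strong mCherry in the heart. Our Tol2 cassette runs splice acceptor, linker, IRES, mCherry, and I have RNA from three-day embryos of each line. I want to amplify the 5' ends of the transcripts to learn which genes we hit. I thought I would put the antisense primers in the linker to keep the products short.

A quick result from those primers could write off good lines as blanks, or present a rare isoform as the main transcript. Hearts can glow even when splicing jumps to a cryptic acceptor just before mCherry, discarding both linker and IRES. Prime within mCherry instead. Counting from its start codon, try 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Sequence even the small bands, and read upstream until cassette gives way to fish sequence. Evidence for such skipping is limited, so let those junctions decide.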